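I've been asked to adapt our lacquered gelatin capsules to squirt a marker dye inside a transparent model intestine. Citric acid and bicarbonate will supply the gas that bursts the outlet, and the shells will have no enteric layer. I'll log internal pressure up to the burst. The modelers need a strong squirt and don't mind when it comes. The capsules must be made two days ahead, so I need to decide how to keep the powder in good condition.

My instinct is to put the acid in the vacuum oven. But in drug-free, non-enteric gelatin capsules, pre-dried acid builds pressure more slowly, and the outlet gives way at less than half the usual pressure. I should expect that with dye aboard too, though I'll need to check. Longer wetting probably weakens the outlet, or sustained load may be the culprit. My choice is the same in both cases.

I'll take the monohydrate straight from the jar, fill and foil-seal at 15–19% relative humidity, and store at room temperature. No desiccant goes in, as it would embrittle the shells. Two days is inside the three-day window in which I can expect later bursts of similar strength. Before making the batch, I'll compare burst times and pressures in dye capsules built on one day with dried and undried acid.

A demand for steady timing would mean drying the acid too, then adding Tecoflex, an enteric covering and 30 minutes in simulated gastric fluid. The modelers don't need that, so I'm drying only the air.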